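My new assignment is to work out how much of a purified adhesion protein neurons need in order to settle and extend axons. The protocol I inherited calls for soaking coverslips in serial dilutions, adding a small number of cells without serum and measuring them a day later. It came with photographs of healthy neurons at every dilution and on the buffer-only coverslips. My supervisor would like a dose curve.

Neurons are growing where nobody added protein. They are probably laying down their own, and that baseline could bury the response I want. This does not happen in everyone's hands, so I will repeat the blank. Then I will use glass carrying gold nanodots at known spacings, make the gaps nonadhesive with polyethylene glycol, and tether the protein to the dots by its membrane-proximal end. Spacing becomes my dose, widened until attachment fails. I will believe the curve only if the passivated, protein-free control remains empty all day.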